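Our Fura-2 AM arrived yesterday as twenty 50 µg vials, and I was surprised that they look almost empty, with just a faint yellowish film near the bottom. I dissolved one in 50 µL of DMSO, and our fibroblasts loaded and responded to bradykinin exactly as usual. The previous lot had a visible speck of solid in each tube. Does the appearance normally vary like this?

Yes, that variation is normal. Fifty micrograms is very little material, and depending on how it dries, it can form either a visible speck or a thin yellowish film. Your usual loading and bradykinin response are good evidence that this lot is fine.

Carry on with 50 µL of anhydrous DMSO per vial, which gives about 1 mM. Run the solvent over the lower walls to collect the whole film, then vortex and spin briefly. Keep the other vials dry and dark at −20 °C, and let each reach room temperature before opening, since condensation hydrolyses the AM ester.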